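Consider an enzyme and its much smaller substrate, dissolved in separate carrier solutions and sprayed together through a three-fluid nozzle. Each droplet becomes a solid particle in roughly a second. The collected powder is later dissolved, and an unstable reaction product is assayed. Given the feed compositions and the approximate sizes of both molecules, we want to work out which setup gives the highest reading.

The reading reflects substrate that survives drying, provided enough enzyme remains active. Mild drying in maltodextrin can spare the enzyme, leaving early reaction as the main loss.

Define Pe = κ/(8D), where κ is the shrinkage rate of squared droplet diameter and D is diffusivity. High-Pe enzyme collects at the early-solidifying surface, while low-Pe substrate spreads into the lingering wet core. Enzyme sheltered there would consume it, sacrificing perhaps a fifth of the yield or more.

Therefore, feed enzyme outside and substrate inside. This transport picture is inferred, so confirm the choice by assaying both arrangements.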